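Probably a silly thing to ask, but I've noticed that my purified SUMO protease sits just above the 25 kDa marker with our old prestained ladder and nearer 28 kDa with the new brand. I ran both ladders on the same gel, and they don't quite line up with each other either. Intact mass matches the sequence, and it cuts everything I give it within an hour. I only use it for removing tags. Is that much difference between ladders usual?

Yes, that's quite usual, and your protease is fine. The dyes on prestained markers change how they migrate, and each manufacturer uses different proteins and dyes, so disagreements of around 10% are common. Their apparent sizes also shift with the gel and running buffer.

The intact mass is far more accurate than either ladder, and the activity shows that the enzyme does its job, so carry on using it. Just note which ladder is on each gel, and use an unstained one if you ever need a better size estimate. When checking a cleavage, a lane of protease alone helps you avoid mistaking it for your product.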